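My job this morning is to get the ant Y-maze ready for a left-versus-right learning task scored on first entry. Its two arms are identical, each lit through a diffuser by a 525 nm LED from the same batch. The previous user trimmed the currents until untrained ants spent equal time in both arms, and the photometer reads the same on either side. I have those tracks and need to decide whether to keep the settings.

Time in an arm reflects both how often animals enter and how long they stay. A time match therefore skews first entries when one light holds animals longer and gets dimmed to compensate, as can happen with UV against green. My arms have the same spectrum, brightness and shape, so neither light has any extra hold to offset. Equal time is a reasonable sign of a balanced maze here. I will keep the currents, train half the ants to each side, and run the usual controls with matching light exposure.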